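In mouse dorsal skin, Cdh5-CreERT2 recombines in perineurial cells, which ensheath nerve bundles, as well as in endothelium. If you read a knockout made with this driver as purely endothelial, you risk crediting vessels with a nerve phenotype that arises in the nerve's own sheath. Sorting on the reporter alone also mixes the two, so expect roughly one cell in seven, on average, to be perineurial.

This happens because perineurial cells themselves express Cdh5 (VE-cadherin), more weakly than endothelium. They lack CD31 and do not supply vessels during the hair cycle. VE-cadherin-positive sheaths surround nearly all thick nerve bundles, many medium ones and few thin ones, so neither tubular shape nor VE-cadherin staining identifies a vessel.

Deleting the receptor Alk1 with Krt19-CreERT, which targets perineurium but spares skin vessels, reduces laminin and makes labeled nerves thinner and more branched. Loss of basement membrane is a possible explanation for the branching. Whether deletion with Cdh5-CreERT2 changes nerves in the same way isn't established.

Expect perineurial recombination in dorsal skin induced at postnatal day 17, whether you collect at telogen or anagen. For other ages, doses, organs or Cdh5 lines, use a sensitive reporter such as tdTomato and stain thick sections for CD31 and neurofilament. Use confocal imaging to look for reporter-positive, CD31-negative sheaths around bundles of more than five fibers. If these are absent while vessels are well labeled, perineurial deletion is an unlikely explanation.

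The endothelial reading is still right when the labeled non-endothelial cells do not express your gene or demonstrably retain it. The driver also works as usual for imaging or sorting cells confirmed to be CD31-positive.

Before interpreting a knockout, find out whether perineurial cells express and lose your gene. One way is to sort on the reporter and examine the Pecam1-negative cells expressing Krt19, Slc2a1, Itgb4 and Perp. Also check any labeled Schwann and mural cells, which express Cdh5 weakly.

If any express and lose your gene, you need a second driver. An endothelial claim requires one verified to spare them. One way to test the perineurial side is to induce Krt19-CreERT with 200 µg/g tamoxifen at day 17, then compare branches per labeled nerve with hair-cycle-matched controls at days 32 and 49. Labeling is sparse, so a negative result does not exclude a role. This driver also targets hair follicles, so inspect their shape and cycling.

Above all, attribute a Cdh5-CreERT2 nerve phenotype to "Cdh5-expressing cells", and separate endothelium from perineurium experimentally before crediting either.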